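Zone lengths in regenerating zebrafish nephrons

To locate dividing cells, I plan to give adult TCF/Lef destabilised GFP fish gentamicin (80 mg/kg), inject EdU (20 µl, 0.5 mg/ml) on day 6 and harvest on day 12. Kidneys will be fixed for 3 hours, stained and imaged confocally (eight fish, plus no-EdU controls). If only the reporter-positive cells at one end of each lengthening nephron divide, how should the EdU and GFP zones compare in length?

The EdU zone should be longer than the GFP zone, extending into reporter-negative tubule, even if only the reporter-positive cells divide.

The two labels record different times. Injected EdU marks cells copying their DNA on day 6 and is then inherited by their descendants, whereas destabilised GFP reports Wnt activity within roughly the last several hours before fixation. Could labelled daughters move far enough to matter? Over a few hours they would barely shift, but six days allows several divisions and substantial lengthening of the nephron. Daughters left behind by the growing end will lose GFP while keeping EdU. Meanwhile, cells that keep dividing will halve their EdU each round, so the GFP-positive end may be only faintly labelled.

A long EdU zone on day 12 therefore cannot distinguish division at one end from division along the tubule. To locate dividing cells, harvest about two to four hours after injecting EdU. If your hypothesis is right, labelled nuclei should then lie largely within the GFP zone.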